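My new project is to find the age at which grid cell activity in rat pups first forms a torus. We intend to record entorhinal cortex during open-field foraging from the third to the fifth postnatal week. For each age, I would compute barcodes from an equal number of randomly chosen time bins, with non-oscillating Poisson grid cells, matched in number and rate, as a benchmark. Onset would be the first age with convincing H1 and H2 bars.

Run pups and simulations through both the 15,000 most active vectors and several equally large random draws before dating anything. Random selection sharpens a plain Poisson torus but greatly weakens the recorded one in mature rats, perhaps by diluting oscillation peaks. In pups, it could make onset look late.

I will add a simulation with shared oscillations, which reacts to selection as mature recordings do. If onset or ranking moves beyond the variation among draws, my first attempt will be a main analysis using both rules throughout. I will call no age torus-free from one rule.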